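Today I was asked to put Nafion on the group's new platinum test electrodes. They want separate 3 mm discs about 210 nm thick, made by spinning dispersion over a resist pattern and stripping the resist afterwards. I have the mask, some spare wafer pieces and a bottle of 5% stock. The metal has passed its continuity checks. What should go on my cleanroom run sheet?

What will the resist actually have to divide? Diluted to about 0.3% solids by volume, my coating starts as 210 nm ÷ 0.003, or 70 µm of liquid. A 2 µm layer looks generous beside the dry disc, yet would probably remain underneath until everything had joined into a tearable sheet. I want deep wells that isolate the discs during drying, so I am specifying 15–20 µm of AZ 4620.

After that, I will add five volumes of isopropanol to one of stock, spin for 3–10 seconds at 750–1000 rpm, and give it 20 minutes in the convection oven at 120 °C.

A spare piece goes first, because this recipe has only one lab's experience behind it and the minimum resist height is unknown. On that piece I will settle the solvent, soak and agitation needed to strip baked resist, measure thickness inside the discs, and look for rims, losses and bridges. Should I find bridges, I will keep the tall walls and apply less Nafion.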